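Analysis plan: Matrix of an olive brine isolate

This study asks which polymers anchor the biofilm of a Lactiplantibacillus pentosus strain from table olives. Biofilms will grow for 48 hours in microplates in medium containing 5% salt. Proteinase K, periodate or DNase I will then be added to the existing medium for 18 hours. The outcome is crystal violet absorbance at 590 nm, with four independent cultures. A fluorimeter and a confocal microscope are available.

Expectations. We will not assume that digestion lowers absorbance, because the signal reflects both how much material remains and how readily it stains. Protease and periodate can increase it, perhaps by opening up a layer without detaching it. DNase could be the only treatment to lower it, since neither two days of growth nor salty spent medium rules out a digestible DNA scaffold. Support for this pattern is limited, and results from related species will not decide our interpretation.

Supporting measurements. We will extract matrix with cation exchange resin from biofilm and planktonic cells adjusted to equal density. Comparable fluorescence at about 280 nm excitation and 370 nm emission will be taken as a hint that the protein is ordinary surface material. A time course, including wells stained at 48 hours, will show whether treatment overlaps with continued accumulation. If it does, effects may reflect development as well as removal.

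Controls and records. Each reagent will be paired with its complete buffer, including any detergent, since SDS can bind crystal violet. Every condition will have a cell-free blank. Wells will be photographed before the dye is dissolved to record changes in coverage.

Primary analysis. For each culture and reagent, we will average replicate wells and compute R = (treated absorbance − its blank) / (buffer control absorbance − its blank). We will test departures from one in both directions, using cultures as the replicates.

Decision rules.

- If R is below one, we will report support for the target's role in retaining or building biomass.
- If R is near one, we will withhold judgment until the reagent is shown to work in spent medium.
- If R is above one, we will measure confocal biovolume in parallel wells. Unchanged or reduced biovolume will suggest altered dye binding, and greater biovolume will suggest growth or better retention. An increase will never be scored as absence of the polymer.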